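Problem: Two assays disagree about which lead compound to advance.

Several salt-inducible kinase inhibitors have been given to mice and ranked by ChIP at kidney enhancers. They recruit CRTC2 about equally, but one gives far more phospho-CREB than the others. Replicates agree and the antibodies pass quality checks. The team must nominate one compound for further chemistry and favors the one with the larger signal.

Possible cause: The apparent winner may raise circulating parathyroid hormone (PTH), adding a severalfold phospho-CREB response without inhibiting its target any better. This class does not raise PTH in everyone's hands, so test each candidate.

Remedy: Profile PTH and FGF23 from thirty minutes to one day, covering harvest and hours one to three. Compare the favorite with a structurally unrelated inhibitor that recruits CRTC2 at unchanged PTH. If the extra phospho-CREB follows PTH, exclude it from the ranking, judge candidates on shared effects, and verify with hormone blockade.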